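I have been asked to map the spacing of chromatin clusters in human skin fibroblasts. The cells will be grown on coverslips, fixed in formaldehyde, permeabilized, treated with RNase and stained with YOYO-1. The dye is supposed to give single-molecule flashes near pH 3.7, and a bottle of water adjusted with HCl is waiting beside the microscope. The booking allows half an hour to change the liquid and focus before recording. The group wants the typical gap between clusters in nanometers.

If I poured on that acid and recorded, I would report the spacing in a shrunken nucleus. Despite fixation, a sudden drop to about pH 3.6 can remove roughly 40% of nuclear volume within ten minutes. I would have expected swelling in nearly salt-free water, yet the nuclei contract. I would also get high background, few localizations and rapid bleaching. Reaching a similar pH over hours distorts much less, so the booking has to change.

1. I will give the cells an EdU pulse of about 12 minutes before fixing them, then attach a far-red dye to mark replication foci.
2. After permeabilization and RNase, I will stain with about 12 nM YOYO-1 for 45–60 minutes so that it reaches the nuclear center. I will wash and take 3D confocal stacks in PBS.
3. I will seal the cells in fresh PBS with 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose. This consumes oxygen while slowly making gluconic acid. An old batch would already be acidic and deliver the same shock, and pyranose oxidase would not lower the pH.
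4. I will wait three to five hours and follow pH in a duplicate. It should pass below 4 around three hours and settle near 3.7 by five.
5. Once fluorescence is down to roughly 20% and isolated flashes appear, I will record near 490 nm at 1–2 kW/cm².
6. I will take stacks of the same nuclei again and compare volumes, focus counts and nearest-neighbor distances between centroids. About a tenth of the foci may go undetected, so slightly longer distances would not establish swelling.

The size of the shrinkage rests on limited evidence from one human line, and its mechanism is unknown. My paired stacks will show how these fibroblasts fare, although they cannot vouch for the finest structure.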